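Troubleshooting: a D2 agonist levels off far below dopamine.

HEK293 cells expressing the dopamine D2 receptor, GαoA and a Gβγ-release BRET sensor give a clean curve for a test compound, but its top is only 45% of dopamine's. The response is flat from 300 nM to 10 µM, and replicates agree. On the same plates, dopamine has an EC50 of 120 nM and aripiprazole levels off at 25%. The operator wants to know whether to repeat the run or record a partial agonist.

Record a partial agonist. Nothing here calls for a repeat.

GαoA plateaus become misleading when the receptor couples so efficiently that slight activation saturates the sensor. Dopamine then has an EC50 of a few nanomolar, and even weak agonists climb to its maximum, so efficacy has to be ranked with a less amplified readout.

On these plates, dopamine needs 120 nM for a half-maximal response, and aripiprazole reaches only a quarter of its height. The assay plainly separates weak agonists from strong ones, as can happen with low receptor expression. Analyse it as usual.

1. Subtract vehicle and normalise to dopamine on the same plate.
2. Fit a logistic curve with the maximum free. The long flat stretch defines the top well.
3. Report the EC50 and the 45% maximum with confidence intervals, naming the cells and read time. The compound's efficacy here lies between those of aripiprazole and dopamine.

Laboratories differ in whether they see saturation at GαoA, so recheck both controls whenever expression or timing changes.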